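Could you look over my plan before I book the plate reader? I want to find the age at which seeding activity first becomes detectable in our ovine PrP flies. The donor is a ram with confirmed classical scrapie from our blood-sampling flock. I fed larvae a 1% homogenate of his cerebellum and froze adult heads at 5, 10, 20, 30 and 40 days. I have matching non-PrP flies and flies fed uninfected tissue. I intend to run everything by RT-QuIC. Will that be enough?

Yes, RT-QuIC will answer your question. I would advise differently if the larvae had eaten the ram's blood or plasma. Those can hasten climbing loss and death in PrP flies while leaving the heads negative, and must be judged by phenotype against matched controls. You fed cerebellum, and infected brain produces measurable seeding, so go ahead.

Homogenise equal numbers of heads per pool, keeping independent vials separate. Run replicate wells at the same dilutions for every age, with a known positive seed and unseeded wells on each plate. Spread the ages across plates so that plate differences cannot imitate a time trend, and fix your positivity threshold beforehand.

Then plot the fraction of positive wells and the time to threshold against fly age. The flies fed uninfected tissue should remain negative. Use the exposed non-PrP flies to check for residual inoculum, particularly in the youngest heads. Report the first age at which exposed PrP flies are reproducibly positive while both controls are negative. The onset of detectable seeding lies between that collection and the previous one, or by day 5 if your first collection is already positive.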